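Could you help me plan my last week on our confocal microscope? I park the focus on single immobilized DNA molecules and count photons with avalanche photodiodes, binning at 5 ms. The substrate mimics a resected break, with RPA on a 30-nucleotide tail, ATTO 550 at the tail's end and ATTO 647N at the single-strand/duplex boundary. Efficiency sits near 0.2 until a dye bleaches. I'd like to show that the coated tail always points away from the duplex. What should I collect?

Collect matched traces with the acceptor at the boundary and about four and eight base pairs into the duplex, leaving the donor alone. Fast detection cannot reveal a tip that lands far from the acceptor. FRET falls steeply with distance, and four or five base pairs put the dye on nearly the opposite helical face, so small wiggles can become large spikes. Compare hundreds of individual traces against each construct's own bound baseline. RPA may show no looping, but your present data establish only that no close approach between those two sites was detected.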